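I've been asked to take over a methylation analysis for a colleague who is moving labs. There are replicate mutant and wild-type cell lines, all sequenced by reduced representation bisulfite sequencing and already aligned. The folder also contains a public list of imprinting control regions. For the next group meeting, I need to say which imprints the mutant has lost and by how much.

I should look around each listed region before calculating anything. An annotation may break one imprinted stretch into pieces or end too early, and filtering on it could discard most of a well-sequenced locus. I'll display every covered CpG across the gaps and 1–2 kb outward. If the signature continues across replicates, with wild type around half and mutants severely depleted, I'll bridge the gap or lengthen the interval only that far. Then I'll average all adequately covered sites using identical limits for everyone, show the catalogue-based scores too, and treat my edits as provisional until independently checked.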